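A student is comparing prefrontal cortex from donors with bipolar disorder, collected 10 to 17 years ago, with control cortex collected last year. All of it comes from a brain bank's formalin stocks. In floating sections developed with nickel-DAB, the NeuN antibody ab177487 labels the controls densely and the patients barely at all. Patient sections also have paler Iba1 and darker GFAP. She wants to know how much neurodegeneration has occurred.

**1. Do the empty sections establish that neurons were lost?**

They do not, because diagnosis coincides with storage time. This rabbit monoclonal performs well around one year of fixation, but may give virtually no signal after five or more. Cresyl violet on neighboring sections will show whether neurons remain, although it fades too much to serve as an intensity reference.

**2. How should she repeat the staining?**

She needs a reagent known to work in equally old cortex, which neither popularity nor clonality guarantees. Mouse monoclonal Abcam ab104224 can still reveal neurons at twenty years. After 20 minutes of heat retrieval in pH 6.0 citrate, quenching, permeabilization and blocking, she should apply it at 1:5,000 for 18 hours at room temperature and detect with anti-mouse reagents. Findings differ among labs, so she should begin with her longest- and shortest-stored specimens.

**3. Can she then compare intensities?**

She first needs controls stored as long as the patients. Prolonged fixation dims NeuN and Iba1 and, less consistently, boosts GFAP. A covariate cannot reliably separate storage from diagnosis when the groups' durations never overlap.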